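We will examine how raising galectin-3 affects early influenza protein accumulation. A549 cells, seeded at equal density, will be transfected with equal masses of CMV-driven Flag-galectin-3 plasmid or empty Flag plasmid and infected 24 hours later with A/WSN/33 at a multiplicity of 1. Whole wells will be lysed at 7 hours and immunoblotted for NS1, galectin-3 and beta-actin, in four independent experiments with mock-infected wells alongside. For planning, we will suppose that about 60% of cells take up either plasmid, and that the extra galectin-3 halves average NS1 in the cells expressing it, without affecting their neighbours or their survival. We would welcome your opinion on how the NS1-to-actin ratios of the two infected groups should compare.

A whole-well lysate pools transfected and untransfected cells, so any effect is diluted. If both populations would otherwise make similar amounts of NS1, the untransfected 40% contribute their usual 0.40 and the transfected 60% contribute half their usual share, or 0.30, giving 0.70 of control. Actin should be unchanged because survival is unaffected. A multiplicity of 1 infects only about 63% of cells, but that applies to both groups, and seven hours allows little secondary spread.

One concern is that transfection itself can stress cells or induce antiviral defences, lowering NS1. However, both groups receive the same mass of DNA by the same procedure, so a well-wide suppression cancels in the comparison. Distortion would require one plasmid to provoke a substantially stronger response, which is unlikely with comparable preparations of the same backbone.

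A subtler possibility is that DNA uptake suppresses infection specifically in the transfected cells, reducing their share of the signal. Even if they made 30% less NS1 with either plasmid, they would still supply about half the control signal, and the ratio would move only to about 0.74. Hiding the effect would require them to be largely resistant, which nothing here suggests.

The NS1-to-actin ratio in the infected galectin-3 wells should therefore be roughly 70% of that in the infected empty-vector wells, a fall of about 30%. Mock wells should show no NS1, and the modest difference should be quantified on unsaturated exposures.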